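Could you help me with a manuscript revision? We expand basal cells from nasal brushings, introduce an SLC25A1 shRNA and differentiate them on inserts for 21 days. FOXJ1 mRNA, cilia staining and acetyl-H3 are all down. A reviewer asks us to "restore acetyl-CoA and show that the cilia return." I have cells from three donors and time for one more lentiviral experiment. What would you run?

The source of acetyl-CoA appears to matter for ciliation. ACSS2 boosts the overall amount, but pairing it with acetate will probably cost your knockdown cultures even more cilia. Spend your experiment on SLC13A5, the citrate importer that basal cells largely lack. For each donor, grow transduced knockdown cells with and without citrate, alongside empty-vector and non-targeting controls. Confirm higher intracellular citrate, then score cilia and FOXJ1 on day 21, expecting an incomplete rescue. Tell the reviewer that this feeds the native ACLY route, which acetate cannot be assumed to replace.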